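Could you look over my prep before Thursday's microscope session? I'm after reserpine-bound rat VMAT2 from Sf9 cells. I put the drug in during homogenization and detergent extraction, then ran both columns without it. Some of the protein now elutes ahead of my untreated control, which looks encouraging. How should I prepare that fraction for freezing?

Most people would freeze it directly, yet even a famously persistent inhibitor can be missing after drug-free columns. Your shift could mean the transporter picked up an insect protein complex, so don't read it as binding or self-association. Run a gel and identify extra bands by mass spectrometry.

Above all, dose the purified fraction: give half 100 µM reserpine, exceeding the protein concentration, for two hours on ice. A proton gradient speeds binding but needn't be present. Labs have had mixed experiences here, so freeze both halves and see which pockets are filled.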